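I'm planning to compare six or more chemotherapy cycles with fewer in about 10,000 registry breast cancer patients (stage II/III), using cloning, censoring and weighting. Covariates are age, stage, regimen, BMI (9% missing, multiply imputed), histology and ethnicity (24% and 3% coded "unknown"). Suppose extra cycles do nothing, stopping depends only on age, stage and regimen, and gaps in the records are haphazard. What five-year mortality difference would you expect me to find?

I'd expect a difference of about zero, give or take sampling error. As a rough guide, with five-year mortality around 15 to 20% and reasonable numbers following each strategy, the 95% interval would extend about two percentage points either side of your estimate, or somewhat more if the weights are uneven.

Let me think through where a spurious difference could come from. Patients have to survive long enough to receive six cycles, which would flatter longer treatment in a naive comparison. Cloning deals with that, because everyone starts in both arms and early deaths count in each arm they are still compatible with. Censoring clones when they depart from their strategy then introduces selection, but here that depends only on age, stage and regimen. You have all three, so a properly specified weight model removes it.

I do pause at the 24% with unknown histology, and at the imputed BMI, since an "unknown" category mixes unlike patients and can leave confounding behind. But for that to matter, histology, BMI or ethnicity would have to be related to stopping after accounting for age, stage and regimen, and under your assumptions they aren't. They may predict death, but they will be balanced between the weighted arms however imperfectly they were recorded. Haphazard gaps create no new link with treatment either.

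So keep those patients in, impute BMI as planned, and expect weighted survival curves that essentially overlap.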